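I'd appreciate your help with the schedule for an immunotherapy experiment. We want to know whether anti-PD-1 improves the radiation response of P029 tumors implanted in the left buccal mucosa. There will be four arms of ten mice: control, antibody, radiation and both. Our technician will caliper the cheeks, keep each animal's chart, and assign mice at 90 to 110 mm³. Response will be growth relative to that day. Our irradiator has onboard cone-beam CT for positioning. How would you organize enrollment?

Before assigning anyone, find out whether a blinded person can tell your enrollment-stage cheeks from vehicle-injected ones. Shuffle both kinds of mice together, hide their status and charts, and have each cheek measured twice, with a fresh shuffle in between. Nothing palpable counts as zero.

This comes first because irradiated P029 cheeks, read by one person with the chart open, often give about 100 mm³ when CT shows hardly any tumor. Calipers also report only some 60% of a CT volume change. Whether your unirradiated arms will behave likewise is an open question.

Reproducible separation may justify blinded caliper enrollment, although relative growth still needs an imaging check. With overlap, try randomizing on CT volumes, accepting that better balance hasn't been demonstrated.

Use your scanner with automated comparison of the two sides of the head. You'll need anesthesia and probably some code changes, and should watch for occasional failed segmentations. Setup aside, scanning five mice together takes about as long as calipering them. Book baseline scans now, and calculate response from imaged volumes.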